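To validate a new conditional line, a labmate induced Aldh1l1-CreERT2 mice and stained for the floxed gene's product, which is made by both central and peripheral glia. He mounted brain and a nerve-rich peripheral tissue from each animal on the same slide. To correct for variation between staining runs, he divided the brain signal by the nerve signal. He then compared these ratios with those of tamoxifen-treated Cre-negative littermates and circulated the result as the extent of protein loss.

Nerve staining can itself fall in these mice, because Aldh1l1 expression extends to Schwann cells. His denominator may therefore have shrunk, which would make the loss in brain look too small. He should drop the ratio and compare each tissue separately with Cre-negative tissue stained in the same run, using one background-subtracted value per mouse. Nerves should be traced with a separate marker so that faint bundles still count. Direct support comes only from tongue, so Aldh1l1 and S100 co-staining, ideally with a Cre reporter, should test the reach in his tissue.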